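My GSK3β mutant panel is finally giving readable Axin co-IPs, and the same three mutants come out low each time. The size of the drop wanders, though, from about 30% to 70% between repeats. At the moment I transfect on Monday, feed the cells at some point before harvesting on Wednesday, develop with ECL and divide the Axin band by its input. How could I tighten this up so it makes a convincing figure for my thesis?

Divide co-precipitated Axin by the GSK3β in the same IP lane (assuming that's your bait), then compare with wild type on that blot. Dividing by input leaves differences in bait recovery uncorrected, and you may be able to reanalyse your existing blots today.

- Switch to fluorescent secondaries or unsaturated camera exposures, with a twofold dilution series of the wild-type IP to confirm linearity.
- Fix the seeding density and timing, for example feeding at 24 hours and harvesting at 48, because fresh serum changes GSK3β phosphorylation.
- Keep lysate amounts and wash times identical, and include phosphatase inhibitors.

For the figure, run four independent transfections and plot every point with the mean and 95% confidence interval. Test log ratios before scaling to wild type, using repeated-measures ANOVA with Dunnett's correction.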